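Retinal pigment cells in clear buffer with pyruvate answer red light with a rise in their fluorescent nitric oxide signal. Leave out the fuel and the light does nothing detectable, possibly because the response depends on respiration. Responsive cells then appear indifferent.

Fly cells overproducing the signalling protein Hedgehog need cholesterol to cleave it into its mature form, and cannot make their own. Even complete medium can supply too little, so precursor stays inside and the protein seems hard to secrete. In both cases, a gap in the recipe reads as a limit of the biology.

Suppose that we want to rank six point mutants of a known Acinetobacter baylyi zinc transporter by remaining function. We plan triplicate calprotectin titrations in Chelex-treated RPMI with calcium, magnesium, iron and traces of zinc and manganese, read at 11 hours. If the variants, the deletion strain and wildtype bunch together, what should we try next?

This ranking also assumes that cells have enough of everything except what is being tested. Otherwise, a shared shortage holds good and bad performers to one ceiling. Manganese corresponds to the pyruvate or cholesterol: calprotectin captures it, and no zinc transporter can compensate. Wildtype may grow so poorly that damaging substitutions look harmless.

Because our reagent actively removes the nutrient, a trace supplement is insufficient. Make excess manganese the main condition, leaving zinc as the only limiting metal. The benefit varies between laboratories, so verify it before ranking.

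1. Add MnCl₂ to 25 µM final and omit zinc.
2. Titrate calprotectin to 400 µg/mL, which binds about 17 µM manganese.
3. Include series with neither metal, 25 µM zinc, and both.
4. Inspect raw curves, then normalize to the same strain and medium without calprotectin.
5. Rank the variants once the deletion strain trails wildtype with manganese alone and recovers with zinc.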